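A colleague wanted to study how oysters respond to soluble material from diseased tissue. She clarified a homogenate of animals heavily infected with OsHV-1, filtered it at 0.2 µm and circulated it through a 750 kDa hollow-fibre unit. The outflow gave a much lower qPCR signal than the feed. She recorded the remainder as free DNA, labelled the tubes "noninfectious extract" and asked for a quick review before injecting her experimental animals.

The label is premature, because nobody has tested whether this extract causes disease. Although virion diameter suggests complete retention, a 750 kDa membrane can pass about 5% of the virus, possibly because its pores vary in size. That is a reduction of only 1.3 logs. With heavily infected tissue, what remains can kill injected oysters about as well as the feed does. She should handle the tubes as infectious and proceed as follows.

1. Adopt 500 kDa as the first candidate. Going tighter than necessary will probably cost some of the host protein she wants to study.
2. Calibrate the equipment by sending about 10 ml through 750, 500 and 300 kDa in turn. Concentrate tenfold at each stage, save a sample of permeate and send the rest onward.
3. Bring the fractions back to the starting volume with virus-free seawater so that they can be compared.
4. Measure each by qPCR. Log reduction is log10(feed concentration/permeate concentration), and dose is concentration × injection volume. Judge by dose, since an impressive percentage removed can leave plenty of virus.
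5. Stain with SYBR Gold on 0.02 µm filters and count particles by epifluorescence. Counts of the same order as genome copies would argue against her free DNA explanation, although phages also stain.
6. Inject susceptible oysters with each fraction, the feed or seawater, and compare survival. This is the deciding step. She should choose the largest cutoff whose permeate causes no deaths beyond the seawater background, provided the feed kills. If infectivity persists, she should refilter or move down a cutoff.

The 500 kDa recommendation rests on little evidence and may not transfer between manufacturers. A membrane in a series also receives already depleted feed, so she must validate again if she later loads homogenate directly. Survival supports using the extract under those conditions without proving it free of virus.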